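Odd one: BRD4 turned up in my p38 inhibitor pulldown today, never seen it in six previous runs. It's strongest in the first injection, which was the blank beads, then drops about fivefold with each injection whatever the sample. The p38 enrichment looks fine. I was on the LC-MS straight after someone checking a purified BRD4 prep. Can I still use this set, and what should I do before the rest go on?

Yes, you can almost certainly use the set. This looks like carryover from the purified BRD4 prep: it peaks in the first injection and washes out with run order regardless of sample, which binding to your beads wouldn't do. With the p38 enrichment intact, there's no reason to repeat the pulldowns.

Exclude BRD4 from the analysis and note why. Do the same for anything else that follows that decay, such as tags or expression host proteins, and be wary of BRD2 or BRD3 calls resting on shared peptides. Remove these before normalising, and check that match between runs hasn't spread the identifications into later files. Your bead blank took the biggest hit, so if BRD4 dominated that run, it may have masked some background proteins. Reinject it after cleaning if you have any left.

Before the rest go on, pause the queue, wash the needle and loop with the facility's strong wash, and run two or three sawtooth gradients up to 80 to 90% acetonitrile. Then inject solvent from a fresh vial on your normal method and extract the strongest few BRD4 peptides. At fivefold per injection, three more runs should cut the signal over a hundredfold. Carry on once it is at or near noise and your usual QC digest looks normal. The QC is worth checking for BRD4 too, as a peptide mixture can dislodge material that solvent leaves behind.

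If the signal plateaus, run a gradient without an injection. BRD4 in that run points to the trap or column, whereas BRD4 only after injections points to the autosampler. Ask whoever runs the instrument to clean or replace the relevant part, with the trap being the easiest swap.

If you need to say anything about BRD4 itself in these samples, reinject the early ones on the clean system. In future, a wash and a solvent blank after anyone's purified protein will catch this before it reaches your samples.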